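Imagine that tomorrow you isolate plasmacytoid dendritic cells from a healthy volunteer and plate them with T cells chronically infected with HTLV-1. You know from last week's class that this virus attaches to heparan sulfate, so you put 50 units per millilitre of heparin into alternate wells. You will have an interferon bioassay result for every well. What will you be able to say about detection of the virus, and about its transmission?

Many of you expect the interferon to go down. Expect it to go up, along with the number of dendritic cells touching infected cells. Does that mean more transmission? No, transmission to reporter T cells doesn't detectably change.

We don't know why sensing increases. Perhaps heparin links the dendritic cell to the viral matrix, or perhaps it makes that cell more responsive and also causes clumping. The finding seems to rest on one infected line, so check yours.

Here is how. Keep your paired wells from the same volunteer, and extend them across doses. Beside them, run an actual transmission assay, with and without heparin. Put the envelope's receptor-binding domain into both assays, because it shows you what real inhibition looks like. Finally, give the dendritic cells a TLR7 agonist, with and without heparin. If that response moves, suspect a direct effect on them.

You may say transmission is blocked only when transmission falls. You may say detection is blocked only when interferon falls and the agonist response stays put. Otherwise, keep "blocked" out of your figure legend.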